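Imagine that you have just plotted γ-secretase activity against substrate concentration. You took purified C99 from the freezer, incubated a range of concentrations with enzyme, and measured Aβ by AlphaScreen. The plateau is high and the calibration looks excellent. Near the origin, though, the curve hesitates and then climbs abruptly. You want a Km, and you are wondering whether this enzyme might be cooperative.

Before you fit a Hill coefficient, repeat the experiment with C99 used immediately after purification. Frozen substrate, especially beyond a week, can produce that shape without losing its plateau. We have only one laboratory's observations, but the likely explanation is that clumped Aβ links the beads, exaggerating small signals. Your calibration looks fine because synthetic peptide doesn't mimic this. So make serial dilutions of the real low-substrate reactions, and multiply each calculated concentration by its dilution factor. Those answers should agree. Consider cooperativity only if they do and the shape returns with fresh substrate.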